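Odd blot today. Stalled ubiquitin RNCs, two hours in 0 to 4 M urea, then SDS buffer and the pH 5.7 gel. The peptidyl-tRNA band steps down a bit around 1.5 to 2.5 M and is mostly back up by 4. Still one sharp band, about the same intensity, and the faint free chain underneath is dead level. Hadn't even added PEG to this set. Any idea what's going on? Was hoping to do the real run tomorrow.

Most likely it's just a mobility shift. On these low-pH gels, peptidyl-tRNA can run faster after incubation in intermediate urea, despite the SDS. It depends on the tRNA, so don't read it as ubiquitin unfolding. Altered RNA structure or ribosome disassembly might explain it, but the cause isn't established. Your steady intensity and level free chain argue against chain release, proteolysis or gel distortion.

Today, digest portions of the incubated 0, 2 and 4 M samples with RNase A before adding SDS buffer, and run them beside undigested ones with final urea matched. The digests should form a level row at the free-chain position. If they don't, look for incomplete digestion, proteolysis or gel distortion.

If they do, go ahead tomorrow with matching no-PEG lanes. Place boxes lane by lane, and the labelled fraction should be unaffected provided the bands stay resolved. Fit only below about 3 M unless you've verified the ribosomes are intact, since a surviving peptidyl-tRNA band doesn't prove that.

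If the band starts smearing or fading, suspect a nuclease, such as co-purifying E. coli RNase I. Compare fresh 2 M samples at zero, 30 and 120 minutes, with and without SUPERase-In, and stain extracted RNA. If the rRNA is degraded, hold off, because ribosome damage could masquerade as an unfolding transition. Use the inhibitor, fresh urea, 10 to 15 mM magnesium and the shortest incubation that equilibrates. Watch for DTT in inhibitor stocks, since it consumes maleimide. Failing that, repurify through a high-salt sucrose cushion.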